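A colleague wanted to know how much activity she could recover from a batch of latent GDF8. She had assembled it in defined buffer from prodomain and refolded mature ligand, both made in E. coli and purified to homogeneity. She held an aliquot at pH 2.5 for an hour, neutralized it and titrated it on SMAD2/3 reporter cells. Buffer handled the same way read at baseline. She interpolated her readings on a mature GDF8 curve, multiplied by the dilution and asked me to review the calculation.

Her calculation is appropriate. Direct interpolation becomes misleading when the complex has been only partly purified from mammalian conditioned medium. Proteins secreted by the host then accompany it, possibly including latent TGFβ, and acid can awaken activity that the reporter cannot tell from GDF8. With that material, one counts only what the selective antagonist GASP1 blocks, then checks it against an acidified mock purification and activation by the protease TLL2.

Her two components were purified from bacteria, which make neither TGFβ nor activins, and were combined in defined buffer. No conditioned medium entered the tube, so there is no source for a second latent ligand. Her buffer reading also addresses any effect of acidification and neutralization on the cells.

She should proceed as planned, using wells below saturation and averaging the dilution-corrected concentrations once she has seen that they agree. The result should be labeled as activity in mature GDF8 equivalents. It is not the mass released, since ligand can be active while still attached to its prodomain.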